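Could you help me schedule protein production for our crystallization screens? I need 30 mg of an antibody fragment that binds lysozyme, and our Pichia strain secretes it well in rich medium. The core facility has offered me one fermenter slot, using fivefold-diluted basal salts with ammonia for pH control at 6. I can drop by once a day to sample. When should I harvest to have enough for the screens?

Have the facility add 5 g/L ammonium chloride before setting the pH and inoculating. Diluting the salts removes most of the starting nitrogen, and ammonia dosing may not make up for it. Proteolysis can then destroy the whole batch between your visits.

The dose is based on limited experience, so arrange ammonium readings and supernatant samples every few hours from the glycerol feed, topping up before ammonium runs out. Provisionally book the harvest within a day of induction, and let the intact band on reducing gels settle the time.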